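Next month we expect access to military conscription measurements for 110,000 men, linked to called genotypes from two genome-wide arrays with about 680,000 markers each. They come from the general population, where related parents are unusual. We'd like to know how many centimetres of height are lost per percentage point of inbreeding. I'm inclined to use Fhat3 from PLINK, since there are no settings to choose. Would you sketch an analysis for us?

Make F_ROH your measure of inbreeding. It is the fraction of a man's genome lying in runs of homozygosity longer than 1.5 Mb. Fhat3, also known as F_UNI, additionally picks up homozygous common SNPs outside those runs, which bring extra variance and little information about height. Its slope comes to about var(F_ROH)/var(F_UNI) of the F_ROH slope, so triple the variance would leave you roughly a third. The difference is most pronounced in outbred populations like yours.

Prepare a separate dataset for each array and ancestry. Stay with the autosomes, and neither impute nor prune for linkage disequilibrium. Filter out SNPs with minor allele frequency less than 5%, plus any SNPs or men with missingness above 3%. Then give PLINK these options:

```
--homozyg --homozyg-window-snp 50 --homozyg-snp 50
--homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50
--homozyg-window-missing 5 --homozyg-window-het 1
```

Add up each man's runs in kilobases and divide by 3,000,000. Regress height in centimetres on the result, age at measurement and ten or more principal components. Sex drops out because everyone is male. Dividing the slope by 100 gives the change per percentage point.

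Labs have reached different results on these estimators, so see how they behave in your conscripts. Generate Fhat3 with `--ibc` and, holding the covariates fixed, fit it alone and then beside F_ROH. The two single-estimator slopes should stand in about the ratio above, and Fhat3 should barely improve the joint fit. If that doesn't happen, or the intervals are too wide to judge, put both slopes in the paper.

The steeper slope could overstate the effect, for instance if parental relatedness tracks social circumstances. Refit with education and religiosity where they are recorded. With enough brothers, fit within families too, where on average some four-fifths of the slope survives.

Unless your own comparison comes out clearly against this pattern, build the paper around the F_ROH estimate.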